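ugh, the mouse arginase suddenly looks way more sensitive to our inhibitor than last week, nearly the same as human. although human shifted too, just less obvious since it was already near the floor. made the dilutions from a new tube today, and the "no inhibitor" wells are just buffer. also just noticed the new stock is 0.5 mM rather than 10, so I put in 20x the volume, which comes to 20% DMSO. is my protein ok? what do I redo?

Your protein stock is almost certainly fine, and the 20% DMSO is the likely culprit. That much solvent can suppress enzyme activity, and because your controls had only buffer, any loss was counted as inhibition. It would also explain why both enzymes shifted. Only the enzyme in those wells was exposed, and if today's buffer-only rates match last week's, the stock is healthy.

For a quick check, run both enzymes with buffer alone, 1% DMSO and 20% DMSO, without inhibitor. A drop at 20% confirms a solvent effect.

Then redo today's inhibitor measurements for both species, with the same DMSO in every well, including the no-inhibitor controls and blanks. Aim for last week's level, which works out to 1%. That needs a 10 mM stock to reach the same 100 µM dose, since the 0.5 mM tube only gets you to 5 µM. If your inhibitor is water soluble, as many arginase inhibitors are, making it up in buffer avoids the problem. Don't try to rescue today's numbers by subtraction, because DMSO can also change binding.

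If the shift persists with matched solvent, suspect the new tube's concentration or identity, and compare it with the old tube or freshly weighed compound.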